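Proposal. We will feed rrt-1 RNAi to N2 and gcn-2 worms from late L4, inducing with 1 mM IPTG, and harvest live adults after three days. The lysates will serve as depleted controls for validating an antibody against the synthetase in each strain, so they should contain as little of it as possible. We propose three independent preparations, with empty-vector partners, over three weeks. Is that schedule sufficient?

Review. Strong silencing of an essential gene in two genotypes resembles a design that can give false negatives. Severe depletion can kill a sensitive mutant and wild type equally fast, probably because protective pathways can offset only partial loss. A lifespan comparison of these strains would therefore need time set aside for titrating IPTG.

That problem requires a difference in tolerance to be the thing measured. Here the aim is to remove a protein and see whether its band fades, for which strong knockdown is appropriate. Weaker induction would only risk leaving more antigen in the negative control. Keep 1 mM IPTG, make one preparation a week, and blot equal amounts of each lysate beside its empty-vector partner. I support the schedule as written.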